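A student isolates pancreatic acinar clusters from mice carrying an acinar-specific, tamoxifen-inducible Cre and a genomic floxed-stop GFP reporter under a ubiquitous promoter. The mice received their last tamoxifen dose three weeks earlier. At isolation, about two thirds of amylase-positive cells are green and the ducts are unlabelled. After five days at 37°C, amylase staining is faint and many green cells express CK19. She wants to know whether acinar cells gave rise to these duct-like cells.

**1. When does falling amylase expression interfere with lineage labelling?**

It interferes when Cre still has to be made from an acinar promoter after culture begins. Human acinar cells given Amylase-Cre adenovirus at 37°C lose promoter activity during delivery, so many never activate the reporter. Those cells are better transduced overnight at 4°C, which holds their identity, and then washed and warmed for expression.

**2. Does this student need a cold incubation?**

She does not. Tamoxifen triggered recombination in the living animal weeks before isolation. The stop cassette is permanently gone, and GFP now depends on a ubiquitous promoter. There is no vector to deliver and no further need for Cre, so she should culture at 37°C as usual.

**3. How should she analyse and interpret the cultures?**

She should stain for GFP, CK19 and nuclei, then divide the number of double-positive cells by the number of GFP-positive cells for each mouse. Because the starting ducts were unlabelled, green CK19-positive cells can be read as acinar-derived. Unlabelled CK19-positive cells could have either origin, since some acinar cells were never marked.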